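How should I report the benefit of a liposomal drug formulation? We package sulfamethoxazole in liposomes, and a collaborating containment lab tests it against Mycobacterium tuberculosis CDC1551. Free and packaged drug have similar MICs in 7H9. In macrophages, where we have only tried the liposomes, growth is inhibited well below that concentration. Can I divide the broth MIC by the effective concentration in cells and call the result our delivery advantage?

That ratio could credit your liposomes with an effect of vitamin B12. CDC1551 is defective in the methionine synthase MetH and relies on MetE, which B12 represses. Your broth has no B12, but macrophages appear to provide it. Folate then seems to lodge in its methylated form, making even free sulfamethoxazole much more potent. Ask your collaborators to separate the effects as follows.

1. Confirm the metH truncation in their stock. Add MetH-intact H37Rv and, if they have one, a complemented CDC1551 control.
2. Make 7H9 at 4.7 g/L with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. Check that your liposomes tolerate the detergent.
3. Split it into plain medium, medium with 1 µM cyanocobalamin, and medium with cyanocobalamin plus 1 mM L-methionine. This comparison matters most. Keep light off the vitamin, confirm that the effect appears in this base, and titrate B12 until the MIC stops moving.
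4. Dilute both preparations twofold from 64 to about 0.03 µg/mL of drug. Include empty liposomes and drug-free wells for every strain and medium. B12 can itself starve CDC1551 of methionine, and a failed growth control voids the MIC.
5. Add about 10,000 washed bacteria per well, and read with MTT after seven days at 37°C.
6. Divide each plain MIC by its B12 counterpart. A large value for free drug in CDC1551 alone reveals sensitization that needs no liposomes. If it persists with methionine, simple starvation is an unlikely explanation.
7. Compare free drug, loaded liposomes, empty liposomes and no treatment in macrophages with ordinary 10% fetal bovine serum. Count colonies of both strains at 0 and 72 hours.

Your delivery advantage is the improvement over free drug in those same cells. Require it in H37Rv before generalizing. Evidence for the B12 effect rests on few strains and cultured cells, and it does not establish benefit in patients.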